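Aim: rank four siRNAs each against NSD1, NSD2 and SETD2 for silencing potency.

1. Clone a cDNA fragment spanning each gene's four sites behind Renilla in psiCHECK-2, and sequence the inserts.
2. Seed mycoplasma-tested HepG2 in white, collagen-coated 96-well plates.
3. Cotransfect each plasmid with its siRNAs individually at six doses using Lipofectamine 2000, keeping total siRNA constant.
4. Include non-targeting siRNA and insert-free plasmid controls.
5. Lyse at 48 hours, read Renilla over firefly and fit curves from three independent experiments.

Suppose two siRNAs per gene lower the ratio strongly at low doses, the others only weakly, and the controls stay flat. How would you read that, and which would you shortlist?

A lower ratio should reflect loss of the Renilla transcript carrying the target sites. The fragment sits after the stop codon, so it adds no protein sequence that could alter luciferase folding or stability. Cleavage there exposes the message to decay, while firefly comes from a separate transcript on the same plasmid and corrects for delivery and cell number.

The siRNAs will also silence the endogenous genes, all of which encode H3K36 methyltransferases. Their loss could affect growth or alter the two reporter promoters unequally. However, that would also appear when the same siRNAs accompany the insert-free plasmid, as would accidental targeting of either luciferase. Flat controls argue against both explanations. Endogenous transcripts could absorb some loaded RISC, but all four siRNAs against a gene face broadly the same competition, so this is unlikely to create a clear split.

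The weak siRNAs might have been disadvantaged by missing or mutated sites, but the inserts span all four sites and were sequenced. Strong silencing by two others shows that each reporter is responsive. Constant total siRNA keeps the transfection complexes comparable across doses, and six doses help distinguish potency from a shared plateau.

A fragment in a 3′ UTR can fold differently from the native message and may encounter different bound proteins and ribosome traffic. This could shift the finer ranking and means the percentage reduction cannot be equated with endogenous protein loss. It is unlikely to undermine a shortlist based on large differences at low doses.

The result most likely reflects real differences in silencing potency at these target sites, and confidence in the strong versus weak division is fairly high. Go ahead as planned and shortlist the two siRNAs per gene that act strongly at low doses, ordered by their fitted half-maximal concentrations.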